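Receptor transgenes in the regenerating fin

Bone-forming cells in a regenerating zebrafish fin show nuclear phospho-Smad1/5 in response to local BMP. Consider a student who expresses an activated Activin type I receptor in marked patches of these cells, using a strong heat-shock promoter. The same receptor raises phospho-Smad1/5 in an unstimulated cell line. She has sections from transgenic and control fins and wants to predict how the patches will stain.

The patches may be darker than their surroundings. Their staining combines direct transgene output with whatever BMP signaling survives, and unstimulated cultures reveal only the former. Excess receptor can monopolize shared type II receptors, while its preference for Smad2/3 limits direct output. She should compare patches with normally bright neighbors, then supply extra type II receptor with and without the transgene. Restoration in the combination, with little change from the partner alone, favors titration. This explanation is provisional, because the added partner may also stimulate the transgenic receptor.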